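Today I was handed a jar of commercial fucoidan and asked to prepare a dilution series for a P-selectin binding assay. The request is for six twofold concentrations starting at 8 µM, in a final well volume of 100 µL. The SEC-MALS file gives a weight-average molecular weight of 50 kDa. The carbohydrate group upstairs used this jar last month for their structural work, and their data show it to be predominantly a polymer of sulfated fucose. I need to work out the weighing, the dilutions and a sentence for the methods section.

Before I turn a molecular weight into doses, I should know what substance it belongs to. The trouble comes when a purchased powder has only a label and a size measurement behind it. Something sold as fucoidan can lack the polymer and still give a reasonable SEC-MALS value and carbohydrate infrared bands. With such a jar, I would need evidence of fucose and sulfate first.

This jar already has that evidence. The group upstairs established both on the material I am about to weigh, independently of the seller. Repeating their work would not change my decision, so I will prepare the series as usual.

1. I will record the supplier and lot number and save the group's data with the SEC-MALS file.
2. At 50,000 g/mol, 1 µM corresponds to 0.05 mg/mL. I will dissolve 10.0 mg in assay buffer and bring it to 2.00 mL, giving a 5 mg/mL stock that is nominally 100 µM.
3. Once it has fully dissolved, I will mix 160 µL of stock with 840 µL of buffer to make 16 µM, twice the highest final concentration.
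4. I will carry 500 µL into 500 µL of fresh buffer five times in succession, mixing at each transfer.
5. Each well will receive 50 µL of a dilution and 50 µL of the remaining assay components. That gives 8, 4, 2, 1, 0.5 and 0.25 µM, or 400 down to 12.5 µg/mL. I will run triplicates and buffer controls.
6. I will report mass concentrations beside the molarities, since a weight average gives only a nominal count of chains.

The methods sentence will call the material fucoidan, give its lot and molecular weight, and credit the group's composition data. Whether it inhibits binding is for the assay to show. I can make the stock this afternoon.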